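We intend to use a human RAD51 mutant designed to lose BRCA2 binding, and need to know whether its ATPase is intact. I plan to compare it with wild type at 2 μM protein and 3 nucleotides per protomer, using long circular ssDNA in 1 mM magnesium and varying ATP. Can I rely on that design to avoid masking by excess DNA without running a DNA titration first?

Yes. For your protein, substrate and buffer, that ratio is the right default. The trouble comes with surplus ssDNA, which lowers the wild-type rate and can make a mutant with close to a twofold defect seem intact. That defect is visible at 3 nucleotides per protomer. You would need the titration if you wanted to justify using more DNA.

Set up both proteins side by side with ssDNA at 6 μM nucleotides and the same small volume of DNA storage buffer. Collect initial rates over an ATP series that reaches saturation, then fit the Michaelis–Menten equation. Report Km, and calculate turnover as Vmax divided by 2 μM.

This answers the hydrolysis question. Should your paper also say that DNA binding is preserved, support that with a gel shift or another direct assay, which even matching ATPase peaks would not replace. A statement about strand exchange likewise needs its own measurement.

For the ATPase comparison, go ahead exactly as you propose.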